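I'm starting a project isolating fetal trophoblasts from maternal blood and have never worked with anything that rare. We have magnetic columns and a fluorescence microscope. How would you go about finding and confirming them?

I'd enrich magnetically, find candidates by staining, then confirm them genetically. Expect only a few cells from 20 to 30 mL, ideally drawn at 10 to 14 weeks and processed within hours.

Lyse the red cells, deplete CD45-positive cells on your columns, and put everything remaining onto coated slides. Look for DAPI-positive, pan-keratin-positive, CD45-negative cells. If too many leukocytes remain, try positive selection for HLA-G or EpCAM, accepting some losses.

Staining alone doesn't prove fetal origin. Start with male pregnancies and X/Y FISH, recording cell coordinates beforehand. For either sex, pick single cells and compare their STR profiles with the mother's.

Practise first with 50 to 100 dye-labelled JEG-3 cells spiked into non-pregnant blood, alongside unspiked controls. Count after each step, aiming to recover at least half.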